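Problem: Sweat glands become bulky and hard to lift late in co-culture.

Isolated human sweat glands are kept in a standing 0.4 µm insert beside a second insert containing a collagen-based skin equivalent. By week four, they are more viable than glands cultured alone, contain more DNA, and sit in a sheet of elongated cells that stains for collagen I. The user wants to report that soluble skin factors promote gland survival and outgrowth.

Possible cause: The sheet may have come from the skin equivalent. Fibroblasts can reach an adjacent insert within about three weeks and bury its contents in cells and matrix, inflating DNA and collagen. Good viability does not rule this out, and neither cell shape nor collagen I reveals origin.

The evidence is qualitative, without lineage tracing, and other labs report mixed results. The frequency and route are unknown, although the shared floor is a possible path. Check your own system with these steps, which are reasoned but unvalidated.

1. Make the source identifiable, since the decisive test depends on it. Use fibroblasts with a stable fluorescent label, or a different sex, species or genotype from the glands. Avoid dyes, which dilute over weeks. Existing samples may already differ by donor.

2. Run cell-free gel controls, and also stand a skin equivalent beside an empty insert. Cells in that insert demonstrate crossover. A clean blank does not clear the other wells, because glands might attract cells.

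3. Examine the floor, insert walls and glands at least weekly. If imaging is poor, fix spare wells around weeks two and three. Note whether the benefit appears before any cells arrive.

4. At harvest, image the glands before lifting or rinsing. Stain both membrane faces and the floor for nuclei. Above all, test the glands and surrounding sheet for the source marker before interpreting bulk assays. Use skin equivalent as the positive control and unexposed glands as the negative.

5. State the fraction of wells with crossover, and calculate the effect with and without them. If it occurs, try hanging inserts or fresh plates at each medium change, then recheck.

6. Feed separate glands filtered conditioned medium. A reproduced benefit supports contact independence. Failure is inconclusive, because factors may be unstable or two-way signaling may be needed.

If separation remains unverified, report that co-culture improved viability and that contact was not excluded.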